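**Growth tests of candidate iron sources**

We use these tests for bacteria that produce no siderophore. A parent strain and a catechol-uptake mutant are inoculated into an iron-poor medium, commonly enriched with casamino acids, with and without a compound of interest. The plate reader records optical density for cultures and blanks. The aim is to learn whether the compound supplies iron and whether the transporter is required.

1. **Start with unsupplemented defined medium.** Casamino acids may contribute catechol-like iron carriers, letting the parent grow in negative controls while the mutant fails. Chelex strips metals and cannot be assumed to remove these ligands.
2. **Add purified amino acids if iron-replete yield is poor.** Use the lowest adequate amount and cover auxotrophies, so that iron remains the limiting nutrient.
3. **Test washed strains with and without any supplement, each with and without 20 µM FeCl₃.** A parent advantage created by the supplement and abolished by iron suggests a hidden ligand. Confirm by complementation. Evidence is limited to staphylococci, so check other genera directly.
4. **If casamino acids must stay, reserve one lot and titrate an iron-withholding agent.** The parent should stop growing unaided yet still respond to a known catechol.
5. **Validate before screening.** Require poor growth of both strains without ligand, good growth with iron, and catechol rescue of the parent alone. Check pH, because acidity permits ferrous iron uptake.
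6. **Score blank-corrected OD with compound minus OD without.** A gain reduced by mutation and restored by complementation implicates the transporter.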